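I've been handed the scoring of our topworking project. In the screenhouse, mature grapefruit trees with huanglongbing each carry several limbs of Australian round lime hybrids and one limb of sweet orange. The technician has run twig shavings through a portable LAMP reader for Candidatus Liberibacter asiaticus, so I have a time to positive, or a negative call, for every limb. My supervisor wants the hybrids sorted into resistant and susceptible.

What would a positive twig mean here? Every limb shares phloem with a diseased tree, which can keep supplying bacteria, and LAMP amplifies DNA from dead cells as well. Could I use only tips, or only fast reactions? No, because even tip wood can occasionally look like a susceptible control and still transmit nothing. I'll mark those limbs unresolved.

I need evidence from beyond the stem. After confirming each supporting tree is infected, I'll test midribs and flush separately from wood, repeating over two years. I'll also graft two 3–5 cm tip pieces per limb onto healthy sweet orange, soon, before the old trees decline. Those recipients get leaf tests at 12 and 24 months. At the very end, I'll cut each limb to 5 cm above its union and test the new leaves 30 days later.

I'll call a hybrid susceptible only for repeatable leaf infection or transmission like the orange limbs. Negatives count only if those limbs turn positive in the same tests. This approach rests on limited greenhouse qPCR evidence, so I'll check LAMP-negative leaves by qPCR and claim only apparent resistance.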